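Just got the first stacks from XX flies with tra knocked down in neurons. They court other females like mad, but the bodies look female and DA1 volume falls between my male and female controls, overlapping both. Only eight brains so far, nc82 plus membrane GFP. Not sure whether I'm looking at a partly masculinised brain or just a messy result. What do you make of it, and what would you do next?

My best bet is partial masculinisation, but DA1 alone can't establish it. Female bodies are expected with a neuronal driver, and vigorous courtship suggests the knockdown works in the relevant circuits.

First, check your existing nc82 stacks for the arch above the central complex, the ring around the mushroom body peduncle and their lateral junction. These are visibly larger in males and separate the sexes better than DA1. Learn them on control slices at matching depths, confirm you can sex other controls blind, then score your eight. Partly enlarged regions can look fully male, so measuring the degree needs registration and volumes.

There are three likely explanations for DA1:

- The driver may act too late. DA1 size partly reflects sensory neuron number, which is largely set before postmitotic drivers switch on. Testing this needs a driver active in antennal precursors.
- Knockdown may be incomplete. Try 29°C, adding UAS-Dicer-2 for a long hairpin, or a second RNAi line.
- Size variation and tracing noise may blur the difference. Segment blind, average both sides and normalise to antennal lobe volume.

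I'd next stain for FruM alongside normal males and driver-only and RNAi-only females. A male-like pattern would show that splicing has switched and point towards timing or noise, whereas patchy staining would suggest weak knockdown. Meanwhile, build up to 15 to 20 age-matched brains per group, and measure VA1v too.

If volumes stay ambiguous, look at mAL neurons, which number about 30 per side in males and five in females, with an ipsilateral neurite only in males. Pan-neuronal GFP won't resolve them, so use a fru-LexA reporter. Film each fly's courtship before dissection so you can match behaviour to anatomy.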